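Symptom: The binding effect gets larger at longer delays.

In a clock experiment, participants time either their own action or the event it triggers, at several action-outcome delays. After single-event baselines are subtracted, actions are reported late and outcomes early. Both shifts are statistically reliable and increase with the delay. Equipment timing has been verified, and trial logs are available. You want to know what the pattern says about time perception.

Possible cause: Participants sometimes report the event you did not ask about. At error rate p and delay d, each mean moves inward by p(d + bO − bA), with bA and bO the action and outcome baseline biases. Growth with delay therefore needs no perceptual change, and separate judgment blocks do not rule it out.

Quick check: Divide both shifts by the delay. Ratios of a few percent are compatible with occasional false reports, but means cannot settle the matter.

Remedy: Compare models of each participant's trials.

1. Specify beforehand that group results will be repeated without participants favoring false reports.
2. Align responses to the action and retain those near the opposite event. Cutoffs can both overlook errors and erase intermittent binding.
3. Build the null from baseline biases and variances: A ~ Normal(bA, vA) and O ~ Normal(d + bO, vO), with densities fA and fO.
4. Estimate a single p from (1 − p)fA + p·fO for actions and its mirror image for outcomes. This model directly tests the suspected cause.
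5. Build the causal-inference alternatives from roughly 100,000 simulated A, O pairs. Set D = O − A − μ and V = vA + vO + s², and evaluate the Normal(0, V) density at D to get L. Then q = cL/[cL + (1 − c)/T], with the causal prior c fitted. By convention, s = 10 ms and T = 250 ms. Begin with expected delay μ = 0. Having several delays lets you free it afterward.
6. Form the integrated times A + D·vA/V and O − D·vO/V. For probability matching, substitute them for the raw signals with probability q. For model averaging, blend them with the raw signals, giving integration weight q. Approximate likelihoods from these simulated reports.
7. Maximize the likelihoods and rank by AIC, regarding margins below about 2.5 as ties. Confirm parameter and model recovery at your delays and trial counts, since causal variants can be confused.

What to report: Give p, the number of participants best fitted by each model, and group results before and after exclusion. Avoid relying on a pooled fit, which a minority of error-prone participants can dominate. A false-report fit does not establish that binding is absent.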